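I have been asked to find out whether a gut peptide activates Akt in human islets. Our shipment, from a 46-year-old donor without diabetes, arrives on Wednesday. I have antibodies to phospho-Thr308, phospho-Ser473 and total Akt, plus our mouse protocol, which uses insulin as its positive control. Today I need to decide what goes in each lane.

These lysates will come from islets stressed by isolation and transport. Even without diabetes, persistent mTOR/S6K1 feedback on IRS proteins can disconnect receptors from Akt, so extra insulin may achieve nothing. My control should damp mTOR while stimulating. I will give 100 ng/mL IGF-1 with MSDC-0160, piloted at 10, 20 and 50 µM, for 90 minutes. Laboratories differ on this, so I will check that the pair raises both sites, relative to total Akt, above vehicle and either agent alone. I will also test the peptide with and without IGF-1.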